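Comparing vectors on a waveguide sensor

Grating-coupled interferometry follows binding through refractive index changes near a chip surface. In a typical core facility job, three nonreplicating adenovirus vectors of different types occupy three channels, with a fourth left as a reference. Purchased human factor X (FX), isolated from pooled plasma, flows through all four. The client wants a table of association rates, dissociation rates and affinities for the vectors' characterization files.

The customary approach is to thaw, dilute and inject, trusting that a common solution makes the channels comparable. Its flaw is that plasma FX may carry active factor Xa, which interferes with some adenovirus types and not with others. An apparent affinity difference may then reflect sensitivity to the contaminant. This is known informally from surface plasmon resonance, and capsid cleavage is an unproven explanation, but particles on a waveguide meet the same enzyme.

The first two steps below matter most.

1. Incubate all the FX with 125 µM GGACK on ice for 30 minutes. This permanently blocks Xa without occupying the domain through which FX binds hexon.
2. Dialyze away unreacted inhibitor at 4°C, using pH 7.4 buffer containing 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂. Dialyze each vector separately against that buffer.
3. Verify that the FX no longer cleaves a chromogenic Xa substrate. Quantify it at 280 nm, where 17 µM reads about 1.16 over 1 cm.
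4. Prepare running buffer from fresh dialysis buffer, 0.1% bovine serum albumin and 0.05% polysorbate 20.
5. Immobilize the smallest amount of each vector that gives a usable signal.
6. Choose at least four concentrations spanning each affinity, as estimated in a pilot, and repeat one. Inject at 50 µL/min, allowing one long dissociation for tight binders.
7. Between injections, apply running buffer with 3 mM EDTA in place of calcium and magnesium for two minutes, followed by ordinary running buffer for one.
8. After reference and blank subtraction, fit a global 1:1 model. Tabulate the rates and KD = koff/kon only where the fit holds, and otherwise examine aggregation and mass transport.

To learn whether a particular vector is affected, and by how much, run inhibited and mock-treated FX on separate fresh chips.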